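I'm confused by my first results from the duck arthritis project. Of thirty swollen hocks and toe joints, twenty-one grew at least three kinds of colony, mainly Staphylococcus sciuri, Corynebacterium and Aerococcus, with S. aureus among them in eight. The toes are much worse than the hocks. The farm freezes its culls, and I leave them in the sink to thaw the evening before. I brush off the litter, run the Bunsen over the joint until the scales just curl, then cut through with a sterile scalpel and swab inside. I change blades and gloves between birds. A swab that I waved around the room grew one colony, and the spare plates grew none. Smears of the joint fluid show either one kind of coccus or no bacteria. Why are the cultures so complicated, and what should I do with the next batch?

Most of those colonies probably come from the ducks' skin. They are typical skin and litter organisms, and your smears suggest one organism at most inside. Brief flaming alone can leave survivors under the scales, especially on toes, and the blade carries them in. Overnight thawing adds to this by letting them multiply and spread in meltwater. Your controls clear the room and plates, but don't test the skin.

Next time, get freshly culled, chilled birds, or thaw them bagged at 4°C for about two days. Scrub and dry the leg, wet it with 70% ethanol and let that evaporate. Move the bottle away before any flaming. Peel back the skin, sear the capsule with a hot spatula, and enter with a fresh blade or needle. Collect fluid and synovium, and plate on blood and MacConkey agar for 48 hours at 37°C, with CO2 for the blood plates.

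Some contamination will probably remain, so sample a normal-looking opposite joint first where there is one, and culture the prepared skin in a few birds. Matching growth points to contamination, though a normal-looking joint can be infected. If only ulcerated toes stay mixed, they may have true mixed infections, so rely on closed joints. If swollen joints grow nothing, try enrichment broth and Mycoplasma PCR.

Keep the eight S. aureus isolates. It is your likeliest pathogen, particularly where it dominated the plate and the smear showed cocci. It also lives on skin, so check that it is commoner in swollen joints than in controls.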